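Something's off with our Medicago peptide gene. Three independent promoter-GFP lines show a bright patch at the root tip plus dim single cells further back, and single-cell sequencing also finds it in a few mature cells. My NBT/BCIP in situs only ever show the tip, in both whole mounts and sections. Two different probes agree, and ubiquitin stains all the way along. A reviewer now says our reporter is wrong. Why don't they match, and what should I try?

Your in situs are probably missing weakly expressing cells, since sequencing independently supports the reporter. NBT/BCIP can show a strong zone yet miss scattered cells beyond it. Abundant ubiquitin doesn't test that sensitivity, and both probes share the detection limit. Less likely, GFP persists from the tip or the construct lacks regulatory elements.

1. Check that the GFP and sequencing identify the same cell type. Those cells should lack tip markers, arguing against doublets or ambient RNA.

2. Try your existing probes with tyramide-amplified fluorescence, which may reveal those cells. Include sense controls, outline cells with Calcofluor in ClearSee and collect confocal stacks.

3. Alternatively, run single-molecule FISH or HCR on reporter sections, probing endogenous and GFP transcripts. Use far-red for your gene and a no-probe control, because roots autofluoresce. Endogenous RNA in dim cells validates the reporter, GFP RNA alone suggests different regulation or stability, and neither suggests lingering protein.

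4. Failing that, try RT-qPCR on sorted dim versus negative cells, removing the tips first.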